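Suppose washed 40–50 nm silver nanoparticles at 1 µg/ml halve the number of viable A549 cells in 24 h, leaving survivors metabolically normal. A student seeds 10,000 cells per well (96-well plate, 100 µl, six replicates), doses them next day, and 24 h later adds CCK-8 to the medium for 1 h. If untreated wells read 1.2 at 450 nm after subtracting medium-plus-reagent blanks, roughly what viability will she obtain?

I'll start with the cells, whose metabolism reduces WST-8 through an electron mediator to a soluble orange formazan. Half as many normal cells should make half as much, while dead cells soon lose their reducing capacity. The product stays in the medium, and nothing is washed away or transferred. A control reading of 1.2 after an hour is ordinarily within the useful range, so I expect about 0.60 from formazan in treated wells.

The silver also stays in the well, whether suspended, settled or inside cells, and her blank contains none. Its plasmon band overlaps 450 nm, so it will add something. As a rough estimate, 1 µg/ml of particles this size gives an absorbance of 0.1 to 0.15 per centimetre at the peak, and less at 450 nm. With a light path of about 0.3 cm, that adds roughly 0.01 to 0.04, or one to three percentage points of viability. Settling leaves about the same amount of silver in a vertical beam. To turn 50% into 60%, it would have to add 0.12, several times my estimate.

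Could the silver instead divert the reagent or remove the product? Each well holds only 0.1 µg, about one nanomole of silver atoms, most of them buried inside particles. There are roughly tens of nanomoles of tetrazolium, and washing should have removed leftover synthesis reductants. Any dissolved silver will largely be bound by chloride and proteins, so I see little scope for adsorption or side reactions to shift the reading.

I therefore expect treated wells to read about 0.61 to 0.64, giving roughly 50% viability, perhaps 51–53% before any correction. A cell-free well containing particles and reagent would estimate the small offset, but at this dose her assay should report the halving correctly.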